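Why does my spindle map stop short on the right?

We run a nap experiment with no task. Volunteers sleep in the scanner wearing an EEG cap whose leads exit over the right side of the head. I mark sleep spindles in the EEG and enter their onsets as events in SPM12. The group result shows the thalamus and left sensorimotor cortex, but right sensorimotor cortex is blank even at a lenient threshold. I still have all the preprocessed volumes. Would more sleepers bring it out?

Best answer: Overlay mask.nii from the group model, and from every sleeper's model, on the anatomy, and calculate what fraction of each sensorimotor region is included. Your blank area may never have been analysed.

SPM requires a voxel to exceed 80% of global mean intensity in every volume, and the group model requires it in every person. EEG hardware, probably the leads, can dim real cortex enough to fail that rule, with or without a task. Lenient p-values cannot fill such a hole, and extra sleepers can only preserve or enlarge it.

Next, view each mean functional image and see whether dark patches line up with the holes and your lead route. If coverage and brightness are intact, no correction is needed. If cortex was dropped but still has signal, work from the normalised, smoothed volumes:

1. Average each sleeper's volumes to get M.
2. Average everyone's M to get G.
3. Compute C = G / M at each voxel, skipping those where M is near zero.
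4. Multiply all of that sleeper's volumes by C.
5. Re-estimate both model levels and inspect the new masks.

This only lifts people to the group average, so dimming that everyone shares will survive. For remaining holes, lower the masking threshold and supply an explicit brain mask.

Evidence for the rescaling is thin, and it is not known to beat changing the mask. Check it by regressing the regional spindle estimates on attenuation, 1 − M / G. A slope suggests lingering artefact, while a flat line in a small sample is only mildly comforting.

Noise gets multiplied along with signal, so compare temporal signal-to-noise ratio between the two sides before directly testing homologous regions with matched coverage. If the right side has no usable signal, report that it could not be assessed.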